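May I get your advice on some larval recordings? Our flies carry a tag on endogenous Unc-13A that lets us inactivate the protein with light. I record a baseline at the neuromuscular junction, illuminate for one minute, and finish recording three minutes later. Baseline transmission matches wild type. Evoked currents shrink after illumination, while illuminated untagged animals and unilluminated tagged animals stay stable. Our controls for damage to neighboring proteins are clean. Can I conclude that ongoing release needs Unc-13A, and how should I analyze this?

Yes, the usual before-and-after analysis fits. Attribution gets harder when an active-zone gene is knocked down for days, because its partners' transcripts and proteins can decline with it. With an unc-13 hairpin, for example, I would ask you to measure cac and Rim before interpreting the currents. Your experiment ends four minutes after the light comes on, which is too soon for altered expression to plausibly deplete those proteins. You can proceed without a partner expression panel.

For each junction, divide the mean evoked amplitude after illumination by its baseline mean. Calculate the same ratio over matching time windows in both control groups, which accounts for light exposure and rundown. Average junctions within each larva so that the animal is your replicate, then report the differences between groups with confidence intervals.

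Check miniature amplitudes as well. If they hold steady, the smaller evoked response indicates that fewer vesicles are released, and you can conclude that normal evoked release requires ongoing Unc-13A function.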